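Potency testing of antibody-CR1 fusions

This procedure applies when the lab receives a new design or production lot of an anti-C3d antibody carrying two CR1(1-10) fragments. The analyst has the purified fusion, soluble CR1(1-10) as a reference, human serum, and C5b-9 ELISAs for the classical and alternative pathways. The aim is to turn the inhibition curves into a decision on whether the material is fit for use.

1. Set a separate expectation for each pathway. Expect about 6 to 12 times the monomer's potency in the alternative pathway and about twice in the classical. Tethered units probably bind clustered C3b together, while C4b-based convertases benefit less. A shared target of two could reject good lots and pass damaged ones.

2. Check the geometry. These expectations suit attachment at both heavy-chain C-termini. N-terminal fusions tend to be weaker, especially in the classical pathway.

3. Titrate both proteins on one plate per pathway, treating serum dilution identically and capturing both plateaus. Published IC50 values may be extrapolated to undiluted serum and so may not be comparable.

4. Calculate R = IC50(monomer) / IC50(fusion), using moles of intact protein. R/2 gives the gain per CR1 unit.

5. Begin with limits of 4 to 15 for alternative R and 1 to 3 for classical R. These are judgments allowing for noise. Replace them with the mean of log R plus or minus three standard deviations from independent runs of verified lots, because the 6- to 12-fold range does not describe lot variation.

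6. Read the ratios together. An alternative R of 1 to 3 suggests lost bivalency even when the classical result passes, so check for clipping. Two low ratios suggest overestimated concentration or inactivation. High ratios call for checks of reference degradation, concentration and aggregation.

7. Confirm the pattern by hemolysis, which should rank constructs similarly.

8. Compare a single-CR1 fusion and an untargeted bivalent Fc fusion to separate valency from targeting. The parent antibody should not inhibit. Measure C3d binding separately, since a high R does not demonstrate targeting.

9. Measure the ratios afresh for other regulators, linkers, serum species or multivalent references such as full-length soluble CR1. The expectations come from one protein family, and the mechanism is inferred.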